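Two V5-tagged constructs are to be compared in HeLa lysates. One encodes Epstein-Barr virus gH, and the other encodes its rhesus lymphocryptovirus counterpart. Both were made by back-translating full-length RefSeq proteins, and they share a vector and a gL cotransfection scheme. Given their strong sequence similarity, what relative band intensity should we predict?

Reads become an assembly, the assembly becomes a reference, and synthesis copies that reference. Assembly errors therefore pass every check against the design. If they preserve the frame, length and overall identity barely change, yet expression can collapse.

RefSeq rhesus gH has such a probable error near residue 614, removing a cysteine, so predict a much weaker band.

Only independent data can break this chain. Align a separately sequenced genome's gH with the reference and homologues, inspect every differing residue, and build the supported version. Then measure the ratio, which may still differ from one.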